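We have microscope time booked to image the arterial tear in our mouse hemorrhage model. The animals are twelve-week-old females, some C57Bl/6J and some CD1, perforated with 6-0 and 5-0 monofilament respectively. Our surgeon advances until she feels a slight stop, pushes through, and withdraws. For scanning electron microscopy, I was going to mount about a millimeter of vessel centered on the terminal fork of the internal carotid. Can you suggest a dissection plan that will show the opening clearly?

Mount everything from the carotid canal to beyond the fork. In C57Bl/6 mice, most punctures appear to lie in the proximal intracranial carotid, probably because the filament fails to follow a sharp bend there. The stop your surgeon feels could be that bend. CD1 arteries curve more gently, but you could still miss half or so of their tears.

Evidence is sparse, and strain effects haven't been separated from filament size, so map both combinations:

1. In freshly euthanized pilots, push about 2 mm past resistance and leave the filament as a marker.
2. Take off the skull cap, gently raise the brain, and note where the filament emerges. Snip it before freeing the brain.
3. In experimental mice, watch as you sever the carotid flush with the canal's inner opening. Retain the bifurcation and short lengths of the middle and anterior cerebral arteries.
4. Scan from the canal end for an opening with intact vessel on either side. If you find none, or damage reaches the edge, inspect the remnant in the skull.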